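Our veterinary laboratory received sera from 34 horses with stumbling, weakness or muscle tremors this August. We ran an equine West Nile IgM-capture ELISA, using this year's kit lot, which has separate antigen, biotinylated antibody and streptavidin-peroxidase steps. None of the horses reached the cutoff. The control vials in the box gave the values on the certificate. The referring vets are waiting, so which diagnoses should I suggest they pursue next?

The vets can investigate other causes, but they should keep West Nile on the list. A horse's IgM gives colour only if both the antigen and the detection antibody work. Your boxed controls may instead be biotinylated IgM, which sticks to the capture layer and picks up peroxidase by itself. They would then match the certificate even if the kit missed every infected horse. How many veterinary kits are built this way is unknown, so proceed as follows.

1. Tell the vets that the 34 results are not yet verified.

2. Get equine serum independently confirmed to contain West Nile IgM, plus negative horse serum. It must be equine because the plate captures horse IgM. Choose a modest, consistent positive, since a strong one can conceal partial deterioration.

3. Establish what is in the control vials. If the supplier cannot say, test them with and without antigen and detection antibody. Colour in both conditions means that they bypass those reagents.

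4. Challenge this lot with 8 to 10 known horse sera ranging from negative to weak and strong, ideally beside a lot that works. Comparing twofold dilution endpoints can expose smaller losses.

5. Rerun the 34 horses with the two sera from step 2. This is the deciding test: release negatives only if the independent positive reads positive in that run. If you cannot obtain it promptly, refer the samples out.

6. If it fails, substitute reagents singly from a working lot, purely to identify the fault. Alert the manufacturer, retest with a validated assay, and revalidate any replacement components.

7. Carry both sera in future runs. Plot the positive's optical density and cutoff ratio by lot, setting limits three standard deviations either side of the mean from good runs.

Even a working assay can miss a horse bled before IgM appears, so request another sample where the timing is doubtful.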